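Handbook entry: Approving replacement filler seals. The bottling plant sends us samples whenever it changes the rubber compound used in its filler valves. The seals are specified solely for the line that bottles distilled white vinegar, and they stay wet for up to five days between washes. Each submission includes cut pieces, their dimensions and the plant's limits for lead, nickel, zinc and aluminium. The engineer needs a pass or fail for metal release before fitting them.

1. Soak the pieces in 3% acetic acid, as usual, because it represents the food these seals touch. Elastomers destined for dairy or alcoholic products also need 50% ethanol, which can extract much more lead or nickel. A vinegar line involves neither use, so acid is sufficient.
2. Place replicates in separate polypropylene tubes at 2 mL per cm². Count the cut edges, since they release metals too.
3. Hold the tubes at 40 °C for ten days, because contact in service lasts longer than a day.
4. Take acid blanks through incubation and preparation. They reveal contamination and establish the quantification limits.
5. Add ruthenium to the recovered liquid, dilute tenfold with 3.5% nitric acid and measure by ICP-MS. The ruthenium lets you correct dilution errors.
6. Check each element against its limit. Repeat close calls, since pieces vary.
7. Approve compounds that pass, and record that approval covers acidic, aqueous foods. This tells later readers which service the seals were assessed for.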